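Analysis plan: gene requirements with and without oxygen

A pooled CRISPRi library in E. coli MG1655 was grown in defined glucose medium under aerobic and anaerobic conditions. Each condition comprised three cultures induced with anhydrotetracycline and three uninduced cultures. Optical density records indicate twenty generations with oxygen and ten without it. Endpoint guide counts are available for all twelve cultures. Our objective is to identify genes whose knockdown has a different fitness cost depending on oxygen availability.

We will first establish whether log2 fold changes (LFCs) are proportional to generations. Count floors, escapers and changing pool composition may break that proportionality. Dividing by generations, or including them as a linear covariate, could then produce false oxygen-dependent hits that are highly significant because all replicates share the bias.

Aerobic LFCs will be plotted against anaerobic LFCs for every guide, with a smooth fit. A straight fit of slope two will justify linear scaling. Any other pattern will trigger the following correction, which judges guides by their departure from the trend.

1. Reads will be expressed as counts per million. The baseline, b, will be each guide's uninduced mean within its condition. Poorly covered guides will be excluded.
2. Strain doublings will be estimated as n = m + log2((x + 0.5)/b), where x is induced abundance and m is 20 or 10.
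3. A single matrix, N, will hold guides in rows and the induced cultures from both conditions in columns. The limma call normalizeBetweenArrays(N, method="cyclicloess") will supply aligned doublings, n*.
4. Induced counts will be reconstructed as b × 2^(n* − m), returned to their original library sizes and rounded. Uninduced counts will not be altered.
5. Corrected LFCs will be replotted before DESeq2 is fitted with ~ condition * exposure. If the slope is about two, exposure will be generations of induction (zero when uninduced), centered and scaled. If it is about one, alignment has already absorbed the duration difference, and exposure will be a binary induction variable.
6. Interactions will be tested with lfcThreshold=1 at adjusted P below 0.05. We will report the exposure coding, since it determines what that threshold means.

Quality checks will require interaction estimates centered on zero throughout the depletion range, with ribosomal genes rarely called. Guides at the count floor in both conditions will be labeled uninterpretable.

The procedure lacks benchmarking and presumes that most guides at a given depletion level respond similarly, so a real global effect of oxygen could be lost. Because the scores are relative, principal hits will be confirmed by measuring individual mutants' growth rates. Any repeat screen will harvest at equal generation numbers.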